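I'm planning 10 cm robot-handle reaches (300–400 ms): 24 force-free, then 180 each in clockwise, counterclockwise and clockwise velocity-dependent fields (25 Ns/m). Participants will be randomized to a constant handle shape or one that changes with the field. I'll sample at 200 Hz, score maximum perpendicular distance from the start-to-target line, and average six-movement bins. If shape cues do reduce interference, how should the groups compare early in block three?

The straightforward expectation is that the changing-shape group will deviate less when the clockwise field returns. The constant-shape group will have just spent 180 reaches learning to push against a counterclockwise force, so their leftover compensation will add to the clockwise push. Their first errors should be large, probably larger than at the start of block one. If the original shape retrieves the clockwise memory, the cued group should carry over less of that wrong compensation.

What could hide the difference? My main thought is the binning, because people relearn quickly and averaging six movements blends the first reach with partly corrected ones. To erase the effect, though, the uncued group would have to catch up within a reach or two. Reversing a well-practised compensation generally takes tens of movements, so the first bin will soften the initial peak while keeping the group difference. The signal should also be easy to measure. A 10 cm reach in 300–400 ms peaks at roughly 0.5 m/s, giving about 12–15 N sideways and deviations on the order of centimetres, traced by 60–80 samples per reach.

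The expectation holds. If shape cues reduce interference, the changing-shape group should show smaller maximum perpendicular distances early in block three, most clearly in the first bin and probably the next few. Partial protection would still leave them worse than at the end of block one, and the two curves should converge as both groups readapt.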